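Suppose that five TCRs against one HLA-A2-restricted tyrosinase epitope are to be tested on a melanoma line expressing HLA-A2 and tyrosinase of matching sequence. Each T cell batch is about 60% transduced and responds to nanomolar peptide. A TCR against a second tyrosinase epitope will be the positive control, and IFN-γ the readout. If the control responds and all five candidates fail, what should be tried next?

Poor receptor expression is the usual worry, but these batches respond to nanomolar peptide, so their receptors are present and working.

More telling is that all five failures would share a target never shown to display their epitope. When candidates fail together in one test system, the fault may lie in what they have in common. A cell can contain a protein and still present too little of a particular fragment.

Here, added peptide skips processing, and the control reports on a different fragment. Neither excludes a false negative, so five useful receptors could be lost. This can happen in hepatitis B, where a TCR against envelope S172 may miss HepG2.2.15 cells yet recognize a higher-envelope relative and S-transfected, HLA-A2-positive HeLa. Low antigen with modest avidity is a possible cause, and cell background may matter too. For tyrosinase, this is only a suspicion to be checked.

The next step is to keep the receptors and change the targets, varying both antigen abundance and cell type, as the first screen ideally would. Add an HLA-A2-positive melanoma line rich in tyrosinase, and HLA-A2-expressing HeLa transfected with the full-length gene, each with an antigen-negative counterpart. Titrate TCR-positive effectors from 1:1 to 1:50, measuring IFN-γ and target viability. Once any candidate responds antigen-specifically, that target is validated for the epitope. Only failure on such a target justifies rejection for nonrecognition.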